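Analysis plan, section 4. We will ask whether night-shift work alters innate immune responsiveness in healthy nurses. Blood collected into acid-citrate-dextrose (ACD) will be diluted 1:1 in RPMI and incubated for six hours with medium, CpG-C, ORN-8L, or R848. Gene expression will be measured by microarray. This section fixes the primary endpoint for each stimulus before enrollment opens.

Convention would assign interferon endpoints from isolated mononuclear cell data, but that ignores ligand chemistry and sample matrix. In this preparation, the oligonucleotides CpG-C and ORN-8L should induce mainly IL-1/NF-κB genes, with little or no interferon. Their endpoint will therefore be the percentage of IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA induced at least twofold over each participant's medium well. IFIT1, ISG15, MX1, and RSAD2 will be scored separately, as a primary endpoint only for the small molecule R848. Because evidence is limited and laboratories disagree, we will first pilot both oligonucleotides in donor-matched blood and mononuclear cells.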